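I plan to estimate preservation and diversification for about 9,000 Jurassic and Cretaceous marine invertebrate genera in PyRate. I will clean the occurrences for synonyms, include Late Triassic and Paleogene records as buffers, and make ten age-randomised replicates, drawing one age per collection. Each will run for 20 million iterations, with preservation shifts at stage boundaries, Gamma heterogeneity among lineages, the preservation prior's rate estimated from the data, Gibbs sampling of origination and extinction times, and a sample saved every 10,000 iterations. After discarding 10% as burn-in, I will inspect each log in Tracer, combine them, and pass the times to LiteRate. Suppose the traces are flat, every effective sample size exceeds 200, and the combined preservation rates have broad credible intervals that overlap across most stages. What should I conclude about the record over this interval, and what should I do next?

Broad intervals would be surprising with 9,000 genera. Most stages should contain hundreds or thousands of occurrences, enough to constrain a preservation rate fairly tightly. A few short or poorly sampled stages could remain vague, but the prior is unlikely to dominate throughout, especially with its rate estimated. Gamma heterogeneity could add uncertainty to the overall level, although that would move stages together and could leave their ratios well resolved.

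My combined log, however, mixes ten different datasets. Drawing one age per collection rightly keeps its fossils together, but a rich collection whose age range crosses a boundary then jumps between stages as a block. Even within a stage, redrawing ages changes the apparent durations of short-lived genera. Each replicate could give narrow intervals around different values, which pooling would smear into a broad one. I suspect this, though I cannot tell from the combined summary.

The replicates also differ in their chains as well as their ages. With roughly 18,000 origination and extinction times, separate runs could settle in different regions. Flat traces and effective sample sizes above 200 argue against continuing drift or too few saved samples, but they do not establish agreement between runs. Disagreement could therefore come from either dating or mixing, and LiteRate would inherit both.

For now I will conclude neither that preservation was uniform nor that the record is uninformative. I will plot each stage's interval separately for the ten existing logs, both raw and relative to each sample's mean across stages. If they agree, I can report the contrasts they resolve and proceed. If they are narrow but displaced, I will rerun the two most discordant datasets with identical ages and new seeds. Reproducing their own estimates would point to dating uncertainty, which I would carry into LiteRate replicate by replicate. Failure to reproduce them would mean the times are not ready to pass on.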